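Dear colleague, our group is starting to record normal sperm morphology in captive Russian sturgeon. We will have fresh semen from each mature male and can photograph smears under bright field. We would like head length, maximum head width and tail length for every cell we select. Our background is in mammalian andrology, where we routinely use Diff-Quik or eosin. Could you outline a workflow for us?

These measurements come from outlines made visible by staining, and staining can also move those outlines. Both of your usual dyes swell Russian sturgeon sperm heads, and Diff-Quik's fixation step does not protect them. Very short exposures leave too little contrast, so neither has a known schedule that delivers an undistorted head with a clear tail. I suggest this plan.

1. Order Spermac, which shows both and agrees reasonably with electron microscopy. This is the decision that matters most.
2. Fix smears for 5 minutes in the supplied fixative, then allow 15 minutes of air-drying at 37 °C.
3. Pass them through A, B and C for 1 minute each, washing with tap water after every bath, and let them dry.
4. Review a few at 1000×, since the supporting evidence is modest. Heads with their acrosomes should be slender and near 8 µm long, and tails with their midpieces around 50 to 55 µm.
5. If shape and contrast are both good, process the remainder and measure about 30 cells per animal.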